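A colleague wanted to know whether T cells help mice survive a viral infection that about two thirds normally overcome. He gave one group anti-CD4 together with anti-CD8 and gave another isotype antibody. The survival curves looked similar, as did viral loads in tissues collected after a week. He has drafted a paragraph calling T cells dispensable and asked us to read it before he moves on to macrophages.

Most people would start by removing both subsets, expecting the biggest loss to give the biggest effect. But T cells also injure tissue and restrain one another, so mice missing both can survive better than mice missing either. His result leaves both subsets in play.

He should repeat the work with concurrent isotype, anti-CD4, anti-CD8 and combined groups. Each depletion gets a log-rank test against control at 0.05/3, and combined versus single comparisons need correction too. About 25 mice per group gives 80% power for a fall to one fifth surviving, while a fall to two fifths needs 70–80.

His early viral measurement could also miss delayed clearance. He should verify depletion in the affected organ, maintain it through recovery, weigh daily and measure virus in survivors at about three weeks.

The reversal is known from one immunodeficient model, and others behave differently, so these groups must establish his own pattern. Moving on is justified only if recovery and clearance are unaffected and all three confidence intervals exclude worthwhile effects.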